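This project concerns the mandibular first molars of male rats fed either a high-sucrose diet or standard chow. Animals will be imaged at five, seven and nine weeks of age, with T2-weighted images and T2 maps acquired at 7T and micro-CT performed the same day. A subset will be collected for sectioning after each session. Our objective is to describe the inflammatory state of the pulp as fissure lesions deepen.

The primary imaging outcome will be the spatial pattern of pulp signal. Horn brightness alone will not count as disease, because it occurs in almost all sound molars and looks similar beneath moderate caries. Peak intensity is also unlikely to distinguish sound teeth from those with unexposed lesions.

1. Micro-CT will independently assign each lesion to middle-third dentin, inner-third dentin or pulp exposure. Week-five scans will be analyzed apart because root apices may remain open.

2. Sound chow-fed molars will provide an atlas of horn brightness for each age. Some will be withheld for checking.

3. Readers will inspect consecutive slices against the atlas. Brightness restricted to the horn will be recorded as indistinguishable from normal, without excluding early pulpitis. Wider coronal brightness will suggest advancing inflammation. A focal dark area at an exposure will suggest severe inflammation, even if the tooth was brighter at its previous visit.

4. We will calculate signal ratio = maximum pulp intensity under the lesion / maximum deep masseter intensity in the same slice. A mean would be lowered by any included dentin. The pulp region will be drawn tightly so that adjacent bright tissue cannot conceal darkening. T2 maps must show stable muscle across animals and ages. Other pulp will not serve as the reference, because it is naturally dimmer than the horn and can become inflamed.

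5. As an exploratory measure, we will report the proportion of coronal pulp exceeding a muscle-normalized threshold, with both threshold and normal range taken from sound controls.

6. The withheld teeth must score negative. Matched sections will then test whether CD43- and CD68-positive cells are absent from sound horns, follow the widening brightness and gather in dark areas, where we also expect MMP9.

These patterns have limited support and no established sensitivity or specificity. Any claim about the onset of pulpitis will therefore rest on histology.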